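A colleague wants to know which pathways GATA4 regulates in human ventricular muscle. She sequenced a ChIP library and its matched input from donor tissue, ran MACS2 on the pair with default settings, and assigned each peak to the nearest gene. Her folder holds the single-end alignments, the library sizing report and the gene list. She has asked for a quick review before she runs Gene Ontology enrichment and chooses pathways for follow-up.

An enrichment run now could rank pathways using many genes that GATA4 never binds. Every false peak can contribute a gene, and supplying a matched input can increase the number of calls severalfold.

The likely reason is that MACS2 takes its local background from the control when given one, and otherwise from the surrounding 10 kb of ChIP. A sparse or patchy input can set that background too low. She should establish what her input does before assigning genes.

1. Set `--nomodel --extsize` to the measured insert size, excluding adapters. An automatic estimate that is too short can itself inflate the list.
2. Run at `-q 0.05` with the input and again without `-c`, changing nothing else. Give any other control its own run, and remove blacklisted regions throughout.
3. Tabulate counts and overlaps. A severalfold gain with the input is suspicious.
4. Repeat at `-q 0.01`, and with `-g 2.45e9` and `-g 2.7e9`. Large changes reveal many marginal calls.
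5. Separate shared peaks from those unique to each run. For each group, compare summit coverage with flanking ChIP coverage, and GATA motif frequency with that in matched random regions. This is the deciding check, because strong shared peaks can make a noisy list look healthy overall.
6. Keep the input if it chiefly removes artifacts or contributes convincing peaks. If it chiefly contributes flat, motif-poor ones, use the no-control calls, minus sites with an obvious matching input pileup.

She should then confirm that established targets such as NPPA survive, report the counts from all runs, and rebuild the gene list for enrichment.

Support for this precaution is limited, and disputed peaks have not been validated experimentally. Her input may well pass, and good inputs remain important for broad marks and amplified genomes.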